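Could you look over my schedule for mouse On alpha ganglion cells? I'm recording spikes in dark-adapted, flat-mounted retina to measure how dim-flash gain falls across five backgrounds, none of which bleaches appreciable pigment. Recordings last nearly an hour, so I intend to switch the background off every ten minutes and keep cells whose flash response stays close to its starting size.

Validate that check first. In primate On parasol cells, darkness suppresses weak responses, leaving gain nonlinear and slightly submaximal. Prior light appears to ease this suppression without appreciable bleaching, so healthy cells can seem unstable and fading ones steady. Your cells may differ.

Finish your dark measurements before any background. Then track drift with fixed flashes on a recurring dim background. Try 0.05 isomerizations per rod per second, confirming that responses there are linear and repeatable. Trust repeated darkness only if dark gain stays unchanged after exposure while that reference holds steady.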